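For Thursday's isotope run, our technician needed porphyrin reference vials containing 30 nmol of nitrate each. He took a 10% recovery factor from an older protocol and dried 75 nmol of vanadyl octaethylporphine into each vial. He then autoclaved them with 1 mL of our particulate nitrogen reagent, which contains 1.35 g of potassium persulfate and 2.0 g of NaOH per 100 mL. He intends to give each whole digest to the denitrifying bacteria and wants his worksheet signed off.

Hold the injections, because each vial probably contains nearly 300 nmol of nitrate. His reagent is 0.05 M persulfate in 0.5 M NaOH, which releases essentially all four nitrogens of this dried porphyrin as nitrate with no UV treatment. The borrowed factor most likely describes a recipe short of base, so it should not be treated as a property of the pigment. He should measure nitrate by chemiluminescence and, if that confirms the estimate, inject about a tenth of each digest. Future vials need 30/4, or 7.5 nmol, of pigment.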